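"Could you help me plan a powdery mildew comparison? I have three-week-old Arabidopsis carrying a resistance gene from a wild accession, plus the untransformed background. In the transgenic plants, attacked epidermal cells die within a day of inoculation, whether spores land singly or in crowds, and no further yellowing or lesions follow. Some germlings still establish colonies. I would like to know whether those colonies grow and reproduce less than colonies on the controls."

Use the standard sparse inoculation, at about 1 conidium/mm², and count conidiophores per colony on day five.

Cell death would change that advice if it took several days to develop and came later at low spore densities. An early count could then finish before resistance took effect, and you would need about 100 conidia/mm² with counts per area on day seven. Your cells respond within a day, even to a lone spore, so the defense has acted long before scoring.

1. Inoculate both genotypes together, and check deposition on agar-coated coverslips among the pots.
2. Stain samples with trypan blue through day four and measure hyphal length on isolated colonies.
3. Record the fraction of germinated spores that establish colonies, so that early failures are represented too.
4. On day five, stain one leaf from each of at least ten plants per genotype and count mature conidiophores per colony.
5. Compare genotypes using plant means, and repeat with an independent inoculation.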